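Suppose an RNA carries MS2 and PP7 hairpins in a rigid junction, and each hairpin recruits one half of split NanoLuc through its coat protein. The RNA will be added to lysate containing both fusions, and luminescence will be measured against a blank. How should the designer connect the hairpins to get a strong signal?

Light above background is proportional to the number of RNAs carrying both halves, multiplied by the fraction whose halves join. Joining requires proximity and suitable orientation, while binding requires correct folding. Distance therefore covers just one requirement.

Indeed, one scaffold in lysate shines with 3 spacer nucleotides, goes dark with 11 and partly recovers with 21. Helical phase is the probable, unproven explanation.

Measured brightness captures every requirement. For a new reporter, scaffold or spacer, compare your design with 3, 5, 7, 11 and 21 at matched RNA amounts below excess. For plain split NanoLuc, choose M-3-P: MS2 first, three nucleotides, then PP7.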